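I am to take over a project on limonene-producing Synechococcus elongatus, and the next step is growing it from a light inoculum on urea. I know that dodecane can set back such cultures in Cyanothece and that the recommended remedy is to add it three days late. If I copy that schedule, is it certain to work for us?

No, though it deserves a try. In Cyanothece PCC 7425, immediate dodecane costs dilute urea cultures growth and limonene while nitrate cultures grow much as usual. Waiting brings yield up to roughly half the nitrate figure at most. My organism could respond differently, or need no wait at all. I'll run immediate, 72-hour and absent overlays, with controls on 2 mM nitrate per 1 mM urea. If early dodecane leaves growth essentially intact, I'll add it at inoculation. Otherwise I'll take the timing that collects more limonene per litre.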